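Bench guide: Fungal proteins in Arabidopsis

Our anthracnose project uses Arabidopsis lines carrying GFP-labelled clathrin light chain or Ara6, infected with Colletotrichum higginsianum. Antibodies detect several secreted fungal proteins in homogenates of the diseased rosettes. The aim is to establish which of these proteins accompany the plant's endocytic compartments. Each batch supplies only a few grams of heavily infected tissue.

1. Prepare a debris-free homogenate, omitting detergent to preserve the compartments.
2. Collect sequential pellets at 30,000 × g and 100,000 × g. Label the first as the main fraction. Plant vesicles retain clathrin on reaching early endosomes, so choosing the second from textbook vesicle dimensions may miss most of the recoverable cargo.
3. Gently suspend each pellet in detergent-free buffer and incubate it with its own anti-GFP beads. When supplies are tight, serve the 30,000 × g sample first.
4. Measure each fungal protein in tissue-matched eluates, recording its total signal and that signal divided by eluted bait. Input bands are a poor guide, because fungal vesicles may sediment alongside host ones.
5. Let those measurements fix the fraction for later batches. The slower pellet's advantage has only qualitative support, from Phytophthora in Nicotiana, and may differ here.
6. Probe for Golgi, chloroplast and endoplasmic reticulum markers and an apoplast-restricted secreted protein, all of which capture should remove.
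7. Record positives as associated, because enclosure requires further evidence such as protease protection.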